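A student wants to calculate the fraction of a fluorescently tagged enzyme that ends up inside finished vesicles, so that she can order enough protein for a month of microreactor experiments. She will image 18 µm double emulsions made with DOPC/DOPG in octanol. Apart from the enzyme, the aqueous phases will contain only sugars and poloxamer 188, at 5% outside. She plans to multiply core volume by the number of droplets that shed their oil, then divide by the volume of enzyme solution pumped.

Base the order on a count of oil-free vesicles that still hold their cargo.

**1. Why could her planned calculation mislead her?**

Droplets shed oil even when they rupture. In glycerol-free 5% poloxamer, almost all can break during separation, so she could calculate excellent encapsulation while most of her enzyme is outside.

**2. What should she measure first?**

Laboratories differ in whether they suffer this loss, for reasons unknown. She should therefore prepare small, membrane-labeled batches containing inexpensive dye at 5% and 0.1% w/v, with the same method of addition. Capped vesicles can also retain dye and need their own tally. A bright bath with free oil and few vesicles identifies rupture.

**3. How should she proceed if only 5% ruptures?**

She should copy the full salt-free recipe: 0.1% poloxamer with 0.5 M glucose outside, 0.02% with 0.5 M sucrose inside, pH 7.6 throughout, 25 mg/mL 2:1 DOPG:DOPC, and nothing added downstream. Droplets 1.2 times the channel height should travel about 30 seconds near 1 mm/s. After repeating with enzyme, she should divide the total volume of filled, oil-free vesicles by the volume pumped, and order accordingly.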